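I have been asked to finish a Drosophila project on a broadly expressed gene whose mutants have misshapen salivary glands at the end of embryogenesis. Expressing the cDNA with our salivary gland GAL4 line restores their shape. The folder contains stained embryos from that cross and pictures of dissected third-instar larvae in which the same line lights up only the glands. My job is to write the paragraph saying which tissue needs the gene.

The driver pictures were taken days after the glands formed. If this line is also active in embryonic mesoderm, that tissue could be supplying the rescue, and I would wrongly credit the gland. More UAS insertions would not help, because all would depend on the same driver.

The worm excretory cell offers a parallel. Its supposedly specific pgp-12 and glt-3 promoters also drive reporters in other embryonic tissues, so conclusions need support from a cleaner driver, such as T28H11.8, or from depletion. Those observations are qualitative and do not demonstrate false rescue. I will have to look at my own line.

1. I will find when mutant glands first go wrong and include the preceding stages in my window.
2. I will cross this exact line to a nuclear UAS reporter and image whole embryos throughout that window. This matters most.
3. If other tissues light up, I will search expression databases for alternative drivers and screen their reporters.
4. I will check onset against single-cell RNA data, because a late driver can fail to rescue even in the correct tissue.
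5. I will repeat the rescue with the validated driver to test sufficiency, then use it to degrade the endogenously tagged protein to test necessity.
6. I will confirm that protein vanishes from the gland but remains next door, and that driver-only and tag-only embryos develop normally. A stronger depletion phenotype with the tagged allele over a null would suggest incomplete removal.

The tag-only control earns its place. In worms, endogenous ZIF-1 destroys ZF1-tagged proteins in early somatic cells without any driver, so proteins needed then require the zif-1(gk117) background. I should not assume my fly tag is harmless either.

For now, I will write that rescue is consistent with action in the gland, although other embryonic tissues may contribute.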